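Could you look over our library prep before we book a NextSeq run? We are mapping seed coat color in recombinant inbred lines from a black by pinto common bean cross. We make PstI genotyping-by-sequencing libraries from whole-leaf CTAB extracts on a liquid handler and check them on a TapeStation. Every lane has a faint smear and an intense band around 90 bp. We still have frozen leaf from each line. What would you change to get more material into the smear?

Re-extract from Triton-washed nuclei and raise your annealing temperature to 72°C. That band is probably amplified from bean mitochondrial DNA, apparently through partial matches to the Illumina primers. Treating it as dimer and adding bead cleanups would leave it competing with your library throughout amplification.

Suspend ground, frozen young leaf in 0.5% Triton X-100, 1% beta-mercaptoethanol, 50 mM NaCl and 100 mM Tris-HCl, pH 8. Spin for 10 minutes at 200 g, pour off the released organelle DNA and extract the pellet.

With primers long enough for 72°C annealing, denature for 2 minutes at 95°C, cycle about 24 times between 95°C and 72°C for 20 seconds each, and finish with 5 minutes at 72°C. Look for a weaker band and an intact smear before gel-selecting roughly 200 to 500 bp.

The priming mechanism is unproven, so verify the source before redoing every line. Under your old conditions, total and mitochondrial DNA should give the band, while nuclear DNA, chloroplast DNA, lambda and water should not. A band in either of the last two points to reagents.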